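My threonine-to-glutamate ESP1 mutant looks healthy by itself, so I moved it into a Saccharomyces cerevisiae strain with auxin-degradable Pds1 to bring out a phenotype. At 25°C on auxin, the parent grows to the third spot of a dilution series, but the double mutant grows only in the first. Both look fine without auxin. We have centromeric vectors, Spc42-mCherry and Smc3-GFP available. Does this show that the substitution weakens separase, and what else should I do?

It could well mean that the substitution strengthens separase. Your reading treats the degron like a deletion, which delays anaphase. Degradation can leave roughly 10–20% of Pds1, however, and anaphase may then come early. The likely, unproven reason is that this remainder can activate Esp1 but cannot hold it back.

Start by finding out what more separase does to your parent strain. Introduce centromeric wild-type ESP1 or empty vector, and spot at 25°C on 0 and 500 µM indole-3-acetic acid, tuning the dose so the vector strain struggles but remains scorable. **If added ESP1 makes matters worse, your sicker mutant points to increased activity.** Rescue would invalidate that reading, and no change would leave you without a direction. Suppression by poorly cleaved Scc1 lacking its Polo sites would strengthen the case for excess activity. Skip the pds1Δ cross, as alleles of either kind can sicken it.

Next, build the alanine counterpart, which should improve growth if it lowers activity. Follow residual Pds1 through a synchronized cycle in all three strains. Put each allele beside wild-type ESP1, both on plasmids and in heterozygous diploids with two degron copies. Expect weak copies to harm least and hyperactive copies most. Dominance alone proves no gain of function, because total activity matters.

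Then film Spc42 at one-minute intervals, adding auxin half an hour before G1 release. Count spindles as premature when they pass 2 µm by 10 minutes after pole separation and 2.5 µm by 15, checking ambiguous traces for a metaphase plateau. In spindles shorter than 2 µm, divide the Smc3-GFP signal between the poles by nuclear background. Hyperactivity should increase premature elongation and push this ratio from its normal 1.5 toward 1, beyond depletion alone. Cleavage blots and arm markers may miss the difference.

This approach rests on phosphosite alleles in one background at 25°C, so trust your own calibration, and claim altered cellular function rather than faster catalysis.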